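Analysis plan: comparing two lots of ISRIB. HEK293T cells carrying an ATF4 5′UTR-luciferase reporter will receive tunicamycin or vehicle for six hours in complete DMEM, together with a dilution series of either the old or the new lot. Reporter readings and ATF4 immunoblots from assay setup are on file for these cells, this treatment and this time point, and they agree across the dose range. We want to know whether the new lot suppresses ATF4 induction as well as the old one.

The only stress in this design is tunicamycin, the same one under which the reporter was checked against protein. Additional blots would be needed if we were carrying that validation over to a different stress. During cysteine/methionine starvation in particular, the reporter is weakly induced, and ISRIB can return it to baseline while endogenous ATF4 is only partly reduced. Our cells remain fully fed, so luciferase will serve as the endpoint without further calibration.

For each plate, we will confirm that tunicamycin raises the signal well above replicate noise. Inhibition at each dose will be calculated as (S − I)/(S − U), where S is the mean for tunicamycin alone, I is the mean for tunicamycin plus ISRIB, and U is the vehicle mean. We will fit a four-parameter logistic curve to each lot within each independent run, then report the IC50 ratio and the difference in maximal inhibition with confidence intervals. A return to the vehicle signal will be read as an essentially complete block of tunicamycin-induced ATF4.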